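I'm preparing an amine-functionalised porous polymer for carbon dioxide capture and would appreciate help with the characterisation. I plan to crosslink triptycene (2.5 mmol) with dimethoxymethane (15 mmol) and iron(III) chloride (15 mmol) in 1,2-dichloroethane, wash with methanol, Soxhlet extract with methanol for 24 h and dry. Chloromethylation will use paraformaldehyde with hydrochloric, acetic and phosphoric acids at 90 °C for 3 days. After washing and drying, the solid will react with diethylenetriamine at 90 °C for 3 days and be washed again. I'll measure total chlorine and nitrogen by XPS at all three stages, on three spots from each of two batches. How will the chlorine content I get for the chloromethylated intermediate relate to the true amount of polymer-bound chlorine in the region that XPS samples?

The Cl 2p signal counts chlorine in the outer several nanometres whatever it is attached to, so the first question is whether unbound chlorine could contribute much. Trapped iron(III) chloride is the obvious candidate, given how much you use. However, it faces a day of methanol extraction, three days in hot acid and another wash, and the sampled region is the part most easily cleaned. Supplying even one atomic percent of chlorine would take roughly 0.3 atomic percent of iron, which should show in Fe 2p. Chloride also appears near 198–199 eV, against about 200–201 eV for carbon-bound chlorine. I would expect little of it. Residual hydrogen chloride and dichloroethane should likewise be largely removed by washing, drying and vacuum, and there are no amines yet to retain acid as salts.

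In the other direction, benzylic chlorides can lose chlorine under X-rays and charge neutralisation. With a monochromated source and ordinary acquisition times, I would expect a small loss, with serious depletion needing prolonged exposure. Record Cl 2p first on each fresh spot and repeat it at the end to check.

If chloromethylation failed entirely, you could still see some chlorine, because dichloroethane can alkylate the network during crosslinking and leave chloroethyl groups. That chlorine really is polymer-bound, so it does not bias the quantity you asked about, and your first-stage measurement gives you its baseline.

Your value should therefore approximate the true polymer-bound chlorine in the sampled region, within ordinary XPS accuracy of roughly 10–20% relative, and perhaps slightly low from beam exposure. Use the increase over the parent polymer as the estimate of chloromethylation. After amination, separate the covalent and ionic components, since displaced chloride can remain as amine hydrochloride.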